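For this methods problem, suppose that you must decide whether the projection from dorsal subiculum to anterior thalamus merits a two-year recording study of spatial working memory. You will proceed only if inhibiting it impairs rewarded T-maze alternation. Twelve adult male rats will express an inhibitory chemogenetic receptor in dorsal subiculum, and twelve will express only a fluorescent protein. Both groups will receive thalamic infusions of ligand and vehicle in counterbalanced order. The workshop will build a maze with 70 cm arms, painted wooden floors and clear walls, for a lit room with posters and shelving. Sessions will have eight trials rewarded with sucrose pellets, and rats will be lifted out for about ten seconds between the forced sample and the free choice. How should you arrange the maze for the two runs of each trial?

The obvious arrangement is to leave the maze untouched between runs, but we should ask what else the sample run gives the rat. Besides a view of the room, it leaves his scent on one painted wooden arm. Ten seconds later he could alternate just by avoiding that arm, which may not require the projection at all. We could then abandon a good study because inhibited rats still scored well.

Our fluorescent-protein and vehicle controls cover ligand and infusion effects, but cannot reveal that substitution. Clear walls and posters make room cues available without making them necessary. Lifting the rat out may weaken a body-turn strategy, but leaves the trail intact. Wiping is doubtful, since ten seconds hardly allows us to clean wood, and a damp arm could become another cue.

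We could start the choice run from the opposite side, but the scent would still mark the visited arm. Swapping the goal arms every time would put it consistently on the rewarded side, which rats could learn. We need the physical arms to predict nothing.

So let's have the workshop build a cross of four identical arms on a turntable, with a movable barrier making the T. While the rat is out, we turn it 90 degrees and reset the barrier, so that the start and both goals occupy the same room positions as before. We reward the room location he has not visited. The sampled arm is now no longer a goal, and we schedule clockwise and anticlockwise turns so that the scented former stem is correct on four of the eight trials. We should train to stable performance with rotation before any infusions.

I am confident this makes the trail useless, and moderately confident that inhibition will then produce a deficit that a stationary maze could hide.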